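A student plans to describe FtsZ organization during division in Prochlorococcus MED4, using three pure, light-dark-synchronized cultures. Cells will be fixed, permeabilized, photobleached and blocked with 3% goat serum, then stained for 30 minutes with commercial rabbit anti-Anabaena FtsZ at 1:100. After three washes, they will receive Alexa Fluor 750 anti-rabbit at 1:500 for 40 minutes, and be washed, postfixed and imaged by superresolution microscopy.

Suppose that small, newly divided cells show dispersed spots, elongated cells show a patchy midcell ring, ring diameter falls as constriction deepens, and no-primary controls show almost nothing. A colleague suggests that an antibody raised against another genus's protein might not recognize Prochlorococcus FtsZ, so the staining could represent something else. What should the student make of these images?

I start with what the signal reports, which is wherever the anti-rabbit secondary has bound, plus any surviving pigment fluorescence. The nearly blank no-primary controls make pigment and secondary sticking negligible, but they cannot tell me what the primary recognizes.

Could it miss FtsZ? That protein is strongly conserved, and both organisms are cyanobacteria, so shared epitopes are likely. If recognition failed, I would expect darkness, or background staining with little relation to division. To produce these images, an unrelated target would have to be dispersed in newborn cells, gather at midcell and then shrink with the constriction. Another division protein might behave that way, but an anti-FtsZ antibody binding it while missing FtsZ seems a remote possibility.

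I am less sure of the finest detail, because incomplete labeling can exaggerate patchiness and some dispersed spots could be nonspecific primary binding. Neither would create the progression of rings.

I would therefore read the images as FtsZ assembling into a midcell ring that narrows during division, while avoiding firm claims about individual spots or gaps. A western blot showing a band of the expected size would add support, but the colleague's doubt does not warrant withholding that interpretation.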